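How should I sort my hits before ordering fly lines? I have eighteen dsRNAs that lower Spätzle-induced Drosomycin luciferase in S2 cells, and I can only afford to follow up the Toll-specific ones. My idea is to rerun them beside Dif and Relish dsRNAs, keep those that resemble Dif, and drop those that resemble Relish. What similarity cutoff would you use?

Change the references before choosing a cutoff, because that rule could discard your best Toll candidates. In this assay, losing either Relish or Dorsal removes most induction, whereas losing Dif does little. A real Toll component will therefore tend to resemble Relish. That resemblance does not establish Imd signalling, since the response survives silencing of PGRP-LC, Imd, Tab2 or Kenny.

Use MyD88 as your blocking reference and Imd or Kenny as the one that should have little effect. Divide luciferase by an actin-driven normaliser to obtain R, then calculate 100 × R(knockdown) / R(induced GFP dsRNA). Uninduced GFP wells show where complete loss lies.

Also confirm that your Imd and Kenny dsRNAs suppress an Attacin A reporter after four hours with heat-killed E. coli. If they work there and spare the Spätzle response, keep the MyD88-like hits as candidates for fly work.

Not every lab sees the same pattern, so measure all these reference knockdowns in your cells before ordering. Do not carry it over to adults, where Dif is the main Toll effector.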